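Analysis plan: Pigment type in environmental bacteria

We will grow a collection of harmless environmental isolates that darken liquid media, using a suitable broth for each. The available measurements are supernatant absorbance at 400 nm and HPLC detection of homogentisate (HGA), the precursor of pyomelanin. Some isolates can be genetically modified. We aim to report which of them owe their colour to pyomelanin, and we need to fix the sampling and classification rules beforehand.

An HGA reading reflects what remains in the broth at one moment, whereas colour reflects accumulated pigment. The two separate in *Aeromonas media* WS shaken in LB at 30°C, where HGA tops out near day one, is undetectable by day two, and leaves a culture that darkens until day three. We cannot assume that timetable for our isolates, but any similar loss would make endpoint testing misclassify them.

We will therefore bank supernatant every 6 to 12 hours, from before visible colour to full darkness. Each sample will have its absorbance recorded and will then be acidified with 100 µL of glacial acetic acid per mL and frozen without delay.

The first coloured and final samples will be analysed with an HGA standard and a spiked control. A positive final sample will justify late sampling for that isolate. An early positive alone will prompt a search of the bank for the peak. Two negatives will trigger a recovery check and analysis of all remaining samples.

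For modifiable isolates, we will assign pyomelanin when deleting *hppD*, which encodes the HGA-forming enzyme, removes HGA and colour and restoring it returns both. For the others, we will report the HGA findings and leave the assignment provisional.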